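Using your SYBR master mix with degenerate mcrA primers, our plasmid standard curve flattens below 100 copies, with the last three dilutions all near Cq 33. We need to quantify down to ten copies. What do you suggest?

My best bet is primer dimer, which degenerate primers form readily and SYBR reports just like product. The other likely cause is plasmid or amplicon contamination. Either gives a constant background that hides your lowest standards.

To tell them apart, compare melt curves and a 2% gel for a high standard, the flat dilutions and several no-template controls. A short product, usually melting lower, indicates dimer. A full-length product in the controls that melts like the standard indicates contamination. If the controls are clean but the flat dilutions contain the correct product, remake the series with fresh diluent.

For dimer, test primer concentrations from about 200 to 600 nM across an annealing gradient of 55 to 62 °C, using 100 copies alongside no-template controls. Choose the conditions that suppress background without delaying the standard, then check a real sample, since higher stringency can lose mismatched methanogens. You can also read fluorescence during an extra 10 to 15 second step above the dimer's melting range but below the product's, often near 80 °C. This hides the dimer, although it still competes for reagents.

For contamination, replace the water, primers and mix, clean with bleach, and set up away from plasmid stocks and PCR products, adding standards last.

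Either way, make dilutions fresh from linearized plasmid in low-bind tubes with about 10 ng/µL carrier tRNA. Run ten or more replicates at 5, 10, 20 and 50 copies, aiming for consistent detection and a copy number CV below about 35% at your quantification limit. Sampling alone gives about 32% at ten copies, so 20 to 50 is more realistic.

If background persists, try another mcrA primer pair or digital PCR. It may be easier still to concentrate your extracts or add more template, checking for inhibition with a spike, so that samples fall within the reliable range.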